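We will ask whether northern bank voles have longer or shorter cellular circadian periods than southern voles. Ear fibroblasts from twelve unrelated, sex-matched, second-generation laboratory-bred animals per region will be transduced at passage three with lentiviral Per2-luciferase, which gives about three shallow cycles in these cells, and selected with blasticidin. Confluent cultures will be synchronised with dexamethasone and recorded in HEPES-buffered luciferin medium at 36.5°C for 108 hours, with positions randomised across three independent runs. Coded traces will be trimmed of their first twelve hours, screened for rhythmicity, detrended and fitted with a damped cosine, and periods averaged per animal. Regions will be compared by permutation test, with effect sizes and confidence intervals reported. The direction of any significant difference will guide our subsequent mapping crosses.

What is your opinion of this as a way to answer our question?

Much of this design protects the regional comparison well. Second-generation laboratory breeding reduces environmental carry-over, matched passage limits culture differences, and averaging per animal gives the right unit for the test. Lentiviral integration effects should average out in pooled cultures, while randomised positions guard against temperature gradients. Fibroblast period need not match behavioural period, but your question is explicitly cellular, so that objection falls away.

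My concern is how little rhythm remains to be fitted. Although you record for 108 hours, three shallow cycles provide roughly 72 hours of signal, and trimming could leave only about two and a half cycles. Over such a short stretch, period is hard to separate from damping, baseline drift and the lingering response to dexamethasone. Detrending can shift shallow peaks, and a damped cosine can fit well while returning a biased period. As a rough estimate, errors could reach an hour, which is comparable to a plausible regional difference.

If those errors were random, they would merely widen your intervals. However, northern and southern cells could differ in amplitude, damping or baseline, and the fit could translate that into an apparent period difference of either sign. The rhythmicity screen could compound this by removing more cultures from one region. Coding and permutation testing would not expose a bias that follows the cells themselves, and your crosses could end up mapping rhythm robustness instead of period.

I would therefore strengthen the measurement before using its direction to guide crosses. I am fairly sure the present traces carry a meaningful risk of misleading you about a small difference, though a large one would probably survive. When would the answer depend on how period is measured? With many strong cycles of stable shape, all landmarks recur at nearly the same interval, so methods should agree. Weak rhythms can also agree if their shape holds. But if it changes across your three shallow cycles, landmarks shift unequally, and different estimators could give significant regional differences of opposite sign.

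To learn which applies, keep the experiment and analyse hours 24 to 96 five ways: by damped cosine and by intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Test each separately on per-animal values, with Bonferroni correction, and report all five. Let the direction guide crosses only if they agree, and call it unresolved if significant results conflict.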